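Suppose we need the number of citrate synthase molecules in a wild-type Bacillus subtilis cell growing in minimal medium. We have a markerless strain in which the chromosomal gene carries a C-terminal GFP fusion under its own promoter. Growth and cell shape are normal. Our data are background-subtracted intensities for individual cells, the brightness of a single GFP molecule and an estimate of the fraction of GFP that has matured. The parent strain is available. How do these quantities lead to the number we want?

Begin with a wild-type cell holding W copies. Adding a tag can change how much protein is made or survives, even with native regulation. The engineered cell therefore holds T = rW copies, where r is the tagged-to-wild-type abundance ratio. If a fraction m fluoresces, each molecule with brightness b, the signal is F = bmrW.

The usual calculation, F/(bm), recovers only T. Finishing it gives

W = T/r.

Stopping early assumes that r = 1, which can be badly wrong. In Synechococcus elongatus, a C-terminal mNeonGreen-3xFLAG tag should be expected to leave about half the normal amount, even of core enzymes, so the count needs doubling. Optical corrections cannot restore molecules that are absent. Correlation with published abundances cannot expose the loss either, because multiplying every value by the same r leaves it unchanged.

That halving rests on limited evidence and cannot be carried over to Bacillus or GFP. Here each term must be obtained directly.

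1. Determine T in the markerless strain, confirming that no untagged allele remains and that the fusion localizes normally. A retained cassette could alter expression.
2. Grow tagged and parent cultures side by side, with about four replicates each.
3. Analyze whole-cell lysates by mass spectrometry, using native peptides common to both forms of the enzyme.
4. Normalize to the bulk proteome, then divide the tagged signal by the parent signal to obtain r. Inspect binding partners separately, since they can fall with the fusion and would hide the loss if used as references.
5. Calculate T/r, carrying through the uncertainty in both terms.
6. Check by western blot for free GFP, which inflates T. Compare W, as a ratio, with an independent absolute measurement from similarly grown untagged cells.

Extend one factor to further fusions only if several unrelated proteins give similar ratios.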